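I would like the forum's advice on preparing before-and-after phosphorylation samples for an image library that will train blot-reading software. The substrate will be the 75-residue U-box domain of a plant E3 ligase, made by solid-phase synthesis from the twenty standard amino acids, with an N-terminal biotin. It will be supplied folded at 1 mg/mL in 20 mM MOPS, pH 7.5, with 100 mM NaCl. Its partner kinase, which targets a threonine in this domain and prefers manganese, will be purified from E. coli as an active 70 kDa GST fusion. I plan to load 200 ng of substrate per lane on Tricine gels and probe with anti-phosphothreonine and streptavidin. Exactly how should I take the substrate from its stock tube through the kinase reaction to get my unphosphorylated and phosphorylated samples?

We want two samples that differ only by phosphate, so let's check whether a simple reaction with and without ATP could mislabel them.

Could our starting material already be phosphorylated? Chemical synthesis from standard amino acids excludes that, so we need no phosphatase. The kinase may autophosphorylate, but it runs at 70 kDa, whereas our substrate is about 75 × 110 = 8,250 Da plus biotin. A small phosphorylated kinase fragment is a remote possibility that one lane can test.

Could we miss real phosphorylation? The domain is folded, the kinase is active, and the stock contains no chelator or phosphate to remove manganese, so buffer exchange is unnecessary. Streptavidin will reveal poor transfer. However, anti-phosphothreonine antibodies depend on neighbouring residues, so ours might recognise this site weakly.

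Nothing here argues against using the stock directly. We thaw it on ice and prepare two 50 µL reactions, each containing 5 µL of substrate (5 µL × 1 µg/µL = 5 µg) and 1 µg of kinase in a final 20 mM MOPS at pH 7.5, 100 mM NaCl, 5 mM fresh MnCl2 and 0.5 mM DTT. One includes 0.5 mM ATP, added last, and the other receives water instead.

We incubate both for 60 minutes at 30 °C, stop each with 50 µL of double-strength reducing Tricine sample buffer, and heat for five minutes at 85 °C. That gives 5,000 ng ÷ 100 µL = 50 ng/µL, so we load 200 ÷ 50 = 4 µL per lane. We transfer duplicate gels to 0.2 µm PVDF, block with BSA and use one probe on each, including a lane of kinase plus ATP without substrate.

We can be fairly confident of matching streptavidin bands and a substrate phosphothreonine band only with ATP, although that band will not establish complete conversion.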